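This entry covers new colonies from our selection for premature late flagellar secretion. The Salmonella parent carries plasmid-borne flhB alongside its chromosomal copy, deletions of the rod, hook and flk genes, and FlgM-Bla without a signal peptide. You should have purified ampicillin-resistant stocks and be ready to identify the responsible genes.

1. Delete fliP and retest on ampicillin, because resistance alone does not identify the export route.
2. Sequence secY in stocks that still grow. With flhB covered, about half may be prl mutants passing intact reporter through Sec. That estimate is thinly supported, so keep a tally.
3. In the others, remove fliK and restore flk separately. Each should stop pore mutants from growing.
4. Sequence fliQ, fliP and fliR before proposing a new structure. A weakened pore lets FliK trigger switching without one, probably by slowing its transit.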